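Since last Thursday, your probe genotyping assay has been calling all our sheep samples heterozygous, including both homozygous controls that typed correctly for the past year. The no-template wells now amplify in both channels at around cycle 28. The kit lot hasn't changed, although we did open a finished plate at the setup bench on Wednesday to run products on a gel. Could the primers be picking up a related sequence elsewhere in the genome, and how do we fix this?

This is almost certainly amplicon carryover from the plate opened on Wednesday. A related genomic sequence wouldn't amplify in no-template wells, whereas that plate's products contain both alleles and make everything look heterozygous.

Discard opened reagents, water, tips and working control aliquots. Clean the bench, racks and pipette exteriors with fresh 10% bleach for 10 to 15 minutes, then rinse. Set up elsewhere with clean pipettes, filter tips and a fresh coat, and keep finished plates and gels out of that area permanently.

Resume once eight or so no-template wells stay negative and fresh controls type correctly. If signal persists, swap components one at a time. Repeat everything run since the plate was opened, re-extracting any DNA handled at that bench. A dUTP/UNG mix helps prevent recurrence, but won't destroy existing products made without dUTP.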